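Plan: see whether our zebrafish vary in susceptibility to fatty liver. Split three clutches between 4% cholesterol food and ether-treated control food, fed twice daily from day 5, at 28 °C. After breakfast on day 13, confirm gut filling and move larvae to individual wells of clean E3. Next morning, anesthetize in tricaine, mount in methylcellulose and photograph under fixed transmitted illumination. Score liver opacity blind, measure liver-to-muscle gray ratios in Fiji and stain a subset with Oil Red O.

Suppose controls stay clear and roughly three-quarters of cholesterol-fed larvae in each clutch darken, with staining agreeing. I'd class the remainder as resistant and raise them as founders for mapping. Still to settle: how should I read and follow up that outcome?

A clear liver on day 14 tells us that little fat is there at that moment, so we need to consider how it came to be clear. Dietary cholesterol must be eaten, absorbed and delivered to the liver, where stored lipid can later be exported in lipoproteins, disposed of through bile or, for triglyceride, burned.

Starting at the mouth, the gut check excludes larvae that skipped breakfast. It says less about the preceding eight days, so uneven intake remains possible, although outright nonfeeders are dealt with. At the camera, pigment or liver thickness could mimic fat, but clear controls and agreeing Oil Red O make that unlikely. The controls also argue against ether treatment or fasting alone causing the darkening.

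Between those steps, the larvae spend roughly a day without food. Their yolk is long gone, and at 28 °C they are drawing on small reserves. Which way does that push liver fat, and has the change finished by morning? The liver can burn or export lipid, but fasting also sends it fatty acids from other tissues. In a cholesterol-loaded larva, food withdrawal could therefore help produce the darkening, even though it does not darken controls. Nothing in the plan shows that this response is complete after one day. Larvae with a larger last meal or slower mobilization might simply darken later, and Oil Red O would not warn us, because it samples the same moment. A quarter in every clutch looks recessive, but clutches on one schedule could equally reach the same point in an unfinished response.

I would read the remainder as clear after a one-day fast, with a real risk that they are susceptible. Keep them in their wells without food and rescore at 48 hours, on day 15, under the same illumination. Fast the controls equally, since starvation alone can eventually cause steatosis. If nearly all cholesterol-fed larvae darken while controls stay clear, the variation was in onset. Raise only those still clear as candidate founders.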